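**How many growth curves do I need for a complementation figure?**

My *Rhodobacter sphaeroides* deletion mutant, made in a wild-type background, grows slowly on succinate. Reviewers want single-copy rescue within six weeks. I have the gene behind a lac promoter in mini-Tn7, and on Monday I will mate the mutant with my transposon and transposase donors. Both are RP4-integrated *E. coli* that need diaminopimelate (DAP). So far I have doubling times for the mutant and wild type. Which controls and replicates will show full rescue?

**Best answer**

Your mating contains only the recipient and two donors. In *R. sphaeroides*, that combination can produce no colonies despite the integrated RP4, leaving you with nothing to measure. Add a conjugal helper on Monday, and start building a recipient that already makes transposase.

1. Obtain a DAP auxotroph carrying pEVS104. Nobody knows why this extra source of transfer functions helps, but it does.
2. Bring washed cultures to OD600 3. Use 1 mL mutant, 200 µL transposase donor and 400 µL each of transposon donor and helper.
3. Spin at 4,000 × g, spot on DAP agar without antibiotics, and incubate at 30°C. These conditions come from *Novosphingobium*, so set up several spots, some for four hours and some overnight.
4. Recover each in 1 mL. Spread dilutions and the concentrated remainder on selective Sistrom's medium lacking DAP. Count recipients without antibiotic too, and divide resistant CFU by total recipient CFU to obtain your frequency.
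5. In parallel, give the mutant a pBBR1 plasmid with constitutive tnsABCD. Maintain it with its antibiotic, such as 25 µg/mL spectinomycin, and mate the transposon into that strain. This raises recovery substantially, probably because a suicide plasmid supplies transposase too briefly. Starting now saves a round of construction later.
6. Grow integrants from that route without selection for 24 hours and patch twenty colonies. Roughly a third should have lost the plasmid marker.
7. Verify the glmS junction by PCR and check expression. Your lac promoter is reportedly inactive in *Rhodobacter*, so swap it for a near-consensus σ70 promoter.

Support for both mating changes is thin, so let your own counts guide you.

For the figure, compare wild type, mutant, rescued mutant and empty-transposon controls, starting with at least three independent cultures each. The insertion itself may slightly slow growth in minimal medium, which could look like incomplete rescue.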